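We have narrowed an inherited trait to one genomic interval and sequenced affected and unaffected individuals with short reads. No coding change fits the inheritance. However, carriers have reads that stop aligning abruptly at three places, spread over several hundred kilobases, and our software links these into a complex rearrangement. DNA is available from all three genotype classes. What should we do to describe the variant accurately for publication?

Treat the three places as unverified. Reads from sequence absent in your reference can settle on a matching repeat elsewhere, producing exact, carrier-only clipping where nothing has changed. Your software may be connecting intact sites.

Catalogue all clusters in the interval, including mate and supplementary positions. Search both portions of the clipped reads against the genome for shared repeats and unplaced sequence.

Most importantly, amplify across every site by long-range PCR and sequence the products with long reads. Prime in cleanly mapped flanks, allow for unexpectedly long products, and compare opposite homozygotes, because PCR favours shorter alleles. Reference sequence in homozygous carriers means that site is probably unaltered.

Polish the recovered allele with short reads, splice it into the reference, and adjust its junctions until carrier reads pass through unclipped. Then remap everyone. All three clusters should clear, with noncarriers showing a deletion. Leftovers suggest misassembly or another variant.

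Finally, genotype by depth and junction reads, test whether that genotype absorbs the association, and consult related species to decide which allele is ancestral. Publish breakpoints only for verified sites.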